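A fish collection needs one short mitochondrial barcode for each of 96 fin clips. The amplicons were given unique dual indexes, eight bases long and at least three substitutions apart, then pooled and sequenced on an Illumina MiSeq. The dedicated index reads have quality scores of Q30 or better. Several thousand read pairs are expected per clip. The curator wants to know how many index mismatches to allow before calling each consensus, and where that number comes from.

Allow the customary one mismatch per index. To derive this, suppose an observed index lies within k substitutions of two different valid indexes. Those two could then differ by at most 2k, so assignment is unambiguous whenever their separation d satisfies 2k + 1 ≤ d. With d = 3, this gives k = 1.

That reasoning becomes unsafe in noisy long reads, where tags often exceed the error allowance, contain indels, and must be found among flanking bases. Loose matching there mixes specimens and damages consensuses. Here the indexes are read in dedicated cycles at Q30, so their position is fixed and errors are rare substitutions.

For a miscalled index to be accepted as another, it needs at least two errors. Taking independent errors at p = 0.001, with 28 possible pairs among eight positions, that probability is about 28p², or three in 100,000. The errors must also point towards another index, and the second index must agree with the wrong specimen.

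Demultiplex at the default, trim primers, merge and filter the pairs, and call each consensus.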